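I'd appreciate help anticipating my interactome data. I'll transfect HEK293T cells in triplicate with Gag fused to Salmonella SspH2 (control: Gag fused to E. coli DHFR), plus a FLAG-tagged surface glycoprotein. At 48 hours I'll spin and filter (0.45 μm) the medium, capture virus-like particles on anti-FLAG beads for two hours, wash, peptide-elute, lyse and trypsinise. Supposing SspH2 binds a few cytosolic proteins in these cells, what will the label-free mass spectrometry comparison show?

Let's draw what reaches the beads. FLAG is on the outside, so we capture whole particles containing Gag, budding machinery, membrane proteins and some cytosol. Partners recruited by SspH2 are enclosed during budding, so even weak binders stay trapped through the two-hour capture and washes.

Will the background cancel against DHFR? Our fusions are roughly 140 and 75 kDa, so particle yields may differ. A severalfold difference would shift many background proteins together, but we can see and largely correct that using shared Gag peptides and the bulk background. It becomes serious only if one preparation is so poor that missing values dominate.

The baits also differ because SspH2 is a ubiquitin ligase, which might deplete its own partners. To erase a hit, though, degradation would have to remove most of that protein before packaging. Binding partners need not be substrates, and ubiquitination need not cause destruction, so we might lose individual targets but are unlikely to lose them all. A catalytically inactive bait would be a useful follow-up for an expected partner that is missing.

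We should therefore expect hundreds of shared proteins, including ALIX, other ESCRT components and cyclophilin A, clustered near equal abundance after normalisation. SspH2 will stand out on one side and bacterial DHFR on the other. A small set of host proteins should be enriched alongside SspH2, including those partners abundant enough to detect. We would read these as candidate associations, direct or through complexes, without assuming that they are ubiquitination substrates.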